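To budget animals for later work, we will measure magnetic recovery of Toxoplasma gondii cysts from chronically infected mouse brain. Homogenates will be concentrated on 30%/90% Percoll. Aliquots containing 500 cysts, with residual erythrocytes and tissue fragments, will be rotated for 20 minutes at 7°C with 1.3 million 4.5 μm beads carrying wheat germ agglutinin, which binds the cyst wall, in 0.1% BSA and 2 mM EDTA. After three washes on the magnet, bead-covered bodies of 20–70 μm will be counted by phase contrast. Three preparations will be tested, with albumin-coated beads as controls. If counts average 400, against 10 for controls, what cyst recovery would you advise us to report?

What would I actually be counting? Phase contrast shows me an object of the right size covered in beads, and a coat of refractile 4.5 μm beads hides the wall and bradyzoites that would identify it as a cyst. So I need to know what else could acquire that coat.

Wheat germ agglutinin does bind the cyst wall, but it recognizes N-acetylglucosamine and sialic acid, which are also plentiful on erythrocytes and brain membranes. EDTA won't prevent this, since the lectin needs no divalent cations. A tissue fragment could become coated directly, and multivalent beads could agglutinate erythrocytes into clumps of 20–70 μm.

Could there be enough to matter? There are 2,600 beads per cyst, and covering a 30 μm body takes roughly 100–200, so there are beads for thousands of impostors. Just a hundredth of a microliter of blood contains roughly 100,000 erythrocytes. Even after Percoll, contaminants could easily supply hundreds of clumps, while also competing for beads or burying several real cysts in one aggregate.

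What would I see with no cysts present? Quite plausibly, hundreds of bodies with lectin beads and about ten with albumin beads. Albumin doesn't bind those sugars, so that control only shows that capture depends on the lectin. All three preparations would share the same error.

I would therefore advise reporting no cyst recovery from these counts. The tempting 80%, or 78% after subtraction, is likely to be inflated by an unknown amount and could leave you short of animals. I would process uninfected brain identically, and count verified cysts in the input, bound and unbound fractions, using a fluorescent parasite line or bradyzoite-specific immunostaining. Dolichos lectin staining of the wall is another option, provided the beads don't obscure it. Budget from verified bound cysts divided by verified input, checking that the unbound fraction and washes account for the rest.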